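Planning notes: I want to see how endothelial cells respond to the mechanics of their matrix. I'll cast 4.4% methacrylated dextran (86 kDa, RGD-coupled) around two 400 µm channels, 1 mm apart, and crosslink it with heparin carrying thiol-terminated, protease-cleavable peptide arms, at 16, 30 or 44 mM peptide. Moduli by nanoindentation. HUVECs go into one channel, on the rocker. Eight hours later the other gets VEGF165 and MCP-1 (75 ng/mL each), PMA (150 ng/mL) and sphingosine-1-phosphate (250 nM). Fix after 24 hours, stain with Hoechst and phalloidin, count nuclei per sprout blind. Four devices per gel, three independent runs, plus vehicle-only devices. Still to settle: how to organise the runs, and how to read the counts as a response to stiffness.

Reading the counts against modulus assumes that every gel delivers the same stimulus. Here the peptide arms arrive on heparin, so going from 16 to 44 mM also raises immobilised heparin about 2.75-fold. Heparin binds VEGF165 and MCP-1, which are supplied at only a few nanomolar and must cross 1 mm of gel. Binding sites will be in vast excess, and even free diffusion over that distance takes hours. Stiffer gels will therefore probably deliver less protein, later, within the 24 hours. PMA and sphingosine-1-phosphate may still drive sprouting, but vehicle-only devices cannot correct for unequal delivery.

More crosslinker also means more bonds to cleave per distance advanced. That is large enough to slow invasion and change nuclei per sprout independently of stiffness.

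As planned, the counts will reflect stiffness, factor retention and degradability together. Hold total heparin constant by varying the arms per heparin, or use a heparin-free peptide crosslinker, and check delivery with labelled VEGF165. Then vary cleavage susceptibility at matched modulus. Include every gel and its vehicle controls in each run, sharing one cell suspension and cocktail, and treat runs as blocks. Report sprout depth and single-cell numbers alongside nuclei per sprout.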